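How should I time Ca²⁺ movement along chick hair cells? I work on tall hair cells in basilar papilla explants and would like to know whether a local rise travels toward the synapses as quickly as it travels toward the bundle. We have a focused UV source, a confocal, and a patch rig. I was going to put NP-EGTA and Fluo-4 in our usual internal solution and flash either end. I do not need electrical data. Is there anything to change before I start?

Yes, leave the cells unpatched and load both compounds as AM esters. The cage is a chelator, and a pipette that continually replenishes it probably soaks up approaching Ca²⁺. Spread can appear two or three times slower and acquire a directional bias, which is too high a price for known concentrations.

Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM freshly to 20 µM each in DMEM containing 250 µM sulfinpyrazone. Incubate for 40 minutes at 37°C, wash three times with L-15, and image at once at room temperature. Flash one end with a spot of roughly 5 µm, increasing the duration from about 5 ms only until the opposite end responds.

Normalize each pixel as (F − F₀)/F₀ using its preflash mean, then take the slope of distance against half-rise time. Compare directions within a batch at similar amplitudes.

This advice rests on limited work in young rodent tissue, so check that your chick cells stay healthy and load more gently if needed. Patching a few separately would show whether the bias appears in your preparation.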